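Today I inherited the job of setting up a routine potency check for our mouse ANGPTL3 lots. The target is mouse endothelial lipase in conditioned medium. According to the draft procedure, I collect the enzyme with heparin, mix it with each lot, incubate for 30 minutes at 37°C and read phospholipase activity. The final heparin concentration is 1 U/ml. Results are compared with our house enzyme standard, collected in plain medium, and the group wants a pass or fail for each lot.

My first concern is the denominator. The house standard has no heparin, so it may age differently from my samples. For soluble human enzyme, this dose can reduce the half-life from about 25 minutes to about 15, enough to mimic roughly 40% inhibition in half an hour. It also prevents ANGPTL3 from acting. I could therefore pass a dead lot on the strength of decay alone, and adjusting for starting activity would not save me.

The evidence is slim even for the human enzyme, and I cannot assume that mouse behaves alike. I will find out before fixing the procedure.

1. I will collect enzyme without heparin and keep it cold. If yield demands it, I will also harvest with 0.1 U/ml and dilute to a residual 0.008 U/ml or less, checking both stability and ANGPTL3 response against the heparin-free harvest.
2. From one preparation, I will set up buffer, heparin at 1 U/ml, a trusted ANGPTL3 lot, and heparin followed by that lot. The heparin-only tube is the crucial one missing from the draft.
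3. I will incubate at 37°C, since cooler conditions may weaken inhibition, and take samples at 0, 5, 10, 20, 30 and 60 minutes.
4. I will read them at room temperature, taking the linear slope minus the blank as activity.
5. I will plot ln(activity) against time without the near-background points and convert each slope to a half-life using −ln(2)/slope. For a curved plot, I will interpolate the 50% time.
6. I will give a spare buffer aliquot heparin at the last moment. If its activity drops straight away, I should suspect the readout.
7. I will score inhibition as 1 − (activity with ANGPTL3 / activity without it), always pairing equal times and equal heparin.

If the heparin curves lie together beneath the buffer curve, mouse enzyme is both shielded and destabilized, and the routine test must use little or no heparin. Whatever happens, each lot gets judged against the same enzyme mixture incubated beside it without ANGPTL3.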